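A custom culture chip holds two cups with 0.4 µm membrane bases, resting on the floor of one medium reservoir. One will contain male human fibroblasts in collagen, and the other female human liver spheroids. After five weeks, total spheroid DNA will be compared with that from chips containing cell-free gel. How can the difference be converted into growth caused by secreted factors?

Start with what enters the assay tube. Harvested DNA, D, comprises spheroid DNA, R, plus DNA from any arriving fibroblasts, F. Subtracting the control, C, gives

D − C = (R − C) + F.

Simple subtraction therefore assumes F = 0. Yet fibroblasts can reach a neighboring membrane compartment in about three weeks, possibly along the shared floor. The evidence is qualitative and mixed across labs, so check whether this happens in your chip.

Finding F requires a source marker. Normal male cells carry one copy of a single-copy Y target per two autosomal copies. Measure both in the spheroid extract by digital PCR, with source gel and unexposed spheroids as controls. Then

f = 2 × (Y copies / autosomal copies), and R = D × (1 − f).

Rinsing could remove arrivals, so first image the undisturbed spheroids, and retain their surface layer. Stain the floor and both membrane faces for nuclei.

Even R − C may include growth triggered by contact. Report the fraction of chips with crossover, compare effects with and without them, and test filtered conditioned medium before crediting secreted factors.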